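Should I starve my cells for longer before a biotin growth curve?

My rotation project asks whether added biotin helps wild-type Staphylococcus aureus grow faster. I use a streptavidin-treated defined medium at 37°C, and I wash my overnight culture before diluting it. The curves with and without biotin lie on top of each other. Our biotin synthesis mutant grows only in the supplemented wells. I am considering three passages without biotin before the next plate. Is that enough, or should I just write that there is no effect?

**Best answer**

Move the experiment to 30°C before doing either. Your mutant shows that the medium and washing leave too little biotin to support growth, so extra passages are unlikely to be the answer.

The wild type makes its own biotin, and at 37°C that can be enough to keep pace with supplemented cells. At 30°C, supplying it can cut the doubling time by roughly a third. Biotin is needed for fatty acid synthesis, so adjusting the membrane to cooler conditions may raise demand, although that explanation is unproven.

Here is how I would set up the next plate.

1. Set the reader to 30°C. If you can spare more runs, repeat 37°C and add a warmer condition, where any benefit may be smaller than in the cool one.
2. Keep the streptavidin treatment, because a few nanomolar biotin fully supports growth. Keep the mutant control too.
3. Wash the overnight culture once and dilute to OD600 0.0001. A heavier inoculum saves time but brings more biotin with it, so test it before switching.
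4. Compare no biotin with 4 nM. One workable format is 500 µL per well in a shaken 48-well plate, read every 15 minutes.
5. Allow about 40 hours. Refine that using time = lag + doubling time × log2(target OD/starting OD), with the unsupplemented culture's doubling time, which may be around four hours.
6. Fit ln(blank-corrected OD) against time within each curve's own exponential phase. The doubling time is ln2 divided by the slope.

Not every lab sees this pattern, and the evidence covers few conditions, so confirm it with independent cultures of your strain in your medium. Give the temperature and medium with each result. For now, you can write only that you detected no benefit at 37°C in this medium.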